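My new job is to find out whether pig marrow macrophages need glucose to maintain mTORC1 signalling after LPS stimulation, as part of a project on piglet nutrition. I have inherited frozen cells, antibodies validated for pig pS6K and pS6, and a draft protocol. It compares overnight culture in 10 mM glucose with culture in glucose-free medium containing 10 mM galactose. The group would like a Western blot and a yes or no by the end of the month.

What would unchanged pS6K tell me in this design? It would tell me very little, because cells on galactose may have plenty of energy. LPS-activated mouse dendritic cells respire more on that sugar, leaving AMPK off and mTORC1 on, whereas low glucose suppresses their mTORC1. I do not know whether pig macrophages compensate too, but if they do, the draft would give me a false no.

The essential change is to reduce glucose and put nothing in its place. I will stimulate for 8 hours in normal medium, wash, and move the cells into 10, 5, 2, 1 or 0 mM glucose with dialysed serum. Galactose can stay as a separate condition, and 20 nM rapamycin will show what inactive mTORC1 looks like.

About 20 hours later I will check viability and blot pS6K, pS6 and pACC, so I must order a pACC antibody. That readout tells me whether each medium activates AMPK in this species. If living cells lose pS6K and pS6 as glucose drops, my answer is yes, whatever the galactose lane shows.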